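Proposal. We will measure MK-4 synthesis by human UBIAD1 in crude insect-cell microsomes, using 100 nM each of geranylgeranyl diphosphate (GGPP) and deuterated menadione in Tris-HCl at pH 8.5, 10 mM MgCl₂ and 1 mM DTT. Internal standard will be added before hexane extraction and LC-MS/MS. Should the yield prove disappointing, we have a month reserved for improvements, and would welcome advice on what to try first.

Review. Most readers would blame a low yield on losses during extraction, but your internal standard goes in beforehand and will account for those. I would look instead at what the recipe inherits from related enzymes. A supplement that helps the relatives tends to escape testing, although its effect may differ with the enzyme and even with the substrate. When the reaction then falters, people add more of it.

Your MgCl₂ is such an inheritance, since UbiA-family enzymes generally need magnesium. If it is holding this reaction back, you could spend the month improving expression, or discard perfectly good microsomes.

With microsomal UBIAD1, the response can reverse with the donor. MK-4 formation from GGPP is highest without added magnesium and declines toward 30 mM, whereas the geranyl and farnesyl diphosphate reactions improve. Nobody has established why, and not every laboratory sees suppression. Purified, desalted enzyme given far more GGPP can be stimulated.

Please make your first contingency a series at 0, 0.1, 1, 10 and 30 mM added MgCl₂, keeping the DTT. Run a separate series with farnesyl diphosphate, because a rise there beside a fall with GGPP would argue against general damage to the enzyme. Retain the supplement only for a donor that gains from it. If you later change preparations, repeat the series from zero and recheck the pH optimum.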